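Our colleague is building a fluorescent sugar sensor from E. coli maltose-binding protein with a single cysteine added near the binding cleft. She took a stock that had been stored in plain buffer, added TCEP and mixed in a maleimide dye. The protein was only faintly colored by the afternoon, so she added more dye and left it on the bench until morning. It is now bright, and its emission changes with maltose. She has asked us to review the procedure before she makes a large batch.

Most people would accept the maltose response as proof of success and scale up. However, overnight exposure lets maleimide react with lysines and the amino terminus, and protein labeled there can still report binding. The weak early labeling deserves attention. Stored surface cysteines can form disulfide dimers, and some survive TCEP. Whether hers does is unknown until she looks.

She should compare untreated stock, TCEP-treated stock and stock given 10 mM DTT for 30 minutes at room temperature on a nonreducing SDS gel. A band at double the mass means that reduction is incomplete. She should vary dose and time if necessary, and prepare the batch with a treatment that leaves essentially only monomer.

Next she should desalt well, since leftover DTT uses up dye, and label at once with a fivefold excess for two hours at room temperature near pH 7.4. A low yield calls for rechecking reduction and desalting, never for another night on the bench. We would approve the sensor once tandem mass spectrometry of tryptic peptides finds dye only at the cysteine.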